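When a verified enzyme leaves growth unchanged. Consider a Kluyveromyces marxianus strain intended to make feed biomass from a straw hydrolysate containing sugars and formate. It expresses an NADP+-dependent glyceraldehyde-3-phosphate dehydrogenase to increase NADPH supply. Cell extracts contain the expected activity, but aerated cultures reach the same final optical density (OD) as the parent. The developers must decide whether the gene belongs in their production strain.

A two-strain comparison measures only the net effect of a gene. Formate impairs respiration, and additional NADPH can raise reactive oxygen species (ROS) until damage offsets the biosynthetic advantage. The remedy is to repeat the comparison under antioxidant protection. Direct evidence is limited to one lineage of another yeast, and laboratories report opposing effects on ROS, so treat this as a hypothesis to check.

First, grow at least three independent clones of each strain with and without 10 mg/L butylated hydroxytoluene. Add it from a 1,000-fold acetone stock while vortexing, give controls equal solvent, and lower the dose if it inhibits the parent.

Second, use shake flasks unless plates perform equally well. Passage repeatedly and include carbon-free controls, since reserves can fuel roughly two doublings.

Third, make the decisive calculation from final biomass:

I = (treated engineered / treated parent) / (untreated engineered / untreated parent).

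Estimate the confidence interval on the log scale. Masking requires both I above one and a treated engineered strain that surpasses the treated parent. Proportionally equal gains show only general protection.

Fourth, stain separate samples for 30 minutes with 20 µM dichlorofluorescin diacetate for ROS (485/535 nm) and 200 nM MitoTracker Red FM for active mitochondria (581/644 nm). Normalize to OD. Masking predicts more ROS and less mitochondrial signal with the construct, both reversed by treatment. Persistently high ROS makes the test inconclusive. If ROS was never elevated, or falls without improved growth, examine in vivo flux, ATP supply or assimilation.

Fifth, confirm a rescue by another mechanism, such as inducing defenses with 10 µM menadione for six hours in preculture.

Finally, retain a rescued construct and overexpress cytosolic superoxide dismutase or glutathione reductase, choosing by growth and ROS. Retest the finished strain, because individually protective enzymes can raise ROS together. Measure dry weight per substrate consumed before claiming better yield.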